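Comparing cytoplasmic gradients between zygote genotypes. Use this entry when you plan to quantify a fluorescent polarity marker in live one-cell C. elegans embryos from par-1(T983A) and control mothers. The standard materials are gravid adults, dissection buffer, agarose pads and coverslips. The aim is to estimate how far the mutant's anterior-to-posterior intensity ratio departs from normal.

1. Mount both genotypes before and during pronuclear migration, on pads and with spacers thicker than an embryo. Compressed mutants can read inconsistently, so identical mounting does not guarantee a fair comparison.
2. Compare means and spreads at pronuclear meeting. Pressure or early handling might perturb polarization. Pad-only changes implicate pressure, while changes in early embryos on both mounts implicate handling or time outside the mother.
3. If early embryos differ, try late mounting first, which lets polarization proceed in the uterus. Dissect in M9, use 2% agarose and image at 20°C.
4. For late mounting, stage immediately in transmitted light, before fluorescence can sway you. Require the maternal pronucleus to be migrating or just at meeting. Two pronuclei are visible before migration starts, so their presence is insufficient.
5. Under that rule, discard younger or ambiguous embryos of every genotype. Waiting for them recreates an early mount.
6. Measure only at meeting, because the already shallow mutant gradient declines in mitosis.
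7. Try spacers if pads alter late embryos too. If all conditions agree, keep ordinary early mounting.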